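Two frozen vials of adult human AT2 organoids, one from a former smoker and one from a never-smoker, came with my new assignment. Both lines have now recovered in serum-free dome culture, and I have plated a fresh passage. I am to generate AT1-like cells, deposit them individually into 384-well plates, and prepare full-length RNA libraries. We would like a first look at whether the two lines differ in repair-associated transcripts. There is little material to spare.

What limits this experiment is how many undamaged AGER-positive cells reach the plate. I was tempted to maximise conversion with a LATS inhibitor in medium stripped of Wnt agonist and growth factors. That would abolish SFTPC staining, but it can also yield stunted, vacuole-filled organoids that will hardly separate without tearing cells. The resulting stress transcripts could look just like the repair programme I am seeking.

Stripping the medium is not a requirement for AGER expression. Both lines will stay in their complete recipe, with the inhibitor on top.

I will give them about ten days to expand, followed by seven days with TRULI, feeding at two- to three-day intervals. Ten micromolar is only a provisional dose. Denser, darker organoids and a little growth on the plastic will not alarm me.

On collection day, each well of the six-well plate gets about 1 mL of TrypLE. I will break the gel, incubate at 37°C, and pipette and inspect every four minutes until singles dominate. Our usual two to four minutes is unlikely to be enough, so I am reserving thirty. Next come 10 mL of cold wash medium, a five-minute spin at 400 × g, and another wash if matrix lingers. Finally, I will stain for AGER and viability and sort live positive singlets, because plenty of AT2 cells may remain.

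Scarce as the material is, a few domes must go to a rehearsal. Nobody has given me a figure for improved viability, surface AGER sorting needs validation, and the method's original medium used heregulin-1 rather than EGF. I will settle dose and timing on live AGER-positive singlets per dome, cross-checking against whole organoids stained for AGER and SFTPC in case fragile cells or epitopes disappear.

In the analysis, I should expect mainly AT2-to-AT1 intermediates from both lines. Transitional genes alone will say nothing about smoking, and one donor of each kind makes any difference exploratory.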